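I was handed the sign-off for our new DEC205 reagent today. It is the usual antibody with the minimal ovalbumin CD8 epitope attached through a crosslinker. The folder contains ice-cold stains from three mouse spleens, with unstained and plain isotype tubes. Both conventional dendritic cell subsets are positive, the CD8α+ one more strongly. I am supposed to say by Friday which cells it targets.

A quick sign-off would credit all that staining to DEC205, when the epitope itself may bind cells even on ice. I need an equally loaded isotype, and I will pretreat cells for 15 minutes with 15 µM free unbiotinylated peptide, 100 µg/ml unlabelled antibody, or both. If peptide removes most isotype staining but only some targeted staining, the cargo is contributing. I would then request a full-length antigen fusion, or a longer peptide, and confirm that receptor blockade abolishes binding. The precedent is slim, so my own tubes must decide.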